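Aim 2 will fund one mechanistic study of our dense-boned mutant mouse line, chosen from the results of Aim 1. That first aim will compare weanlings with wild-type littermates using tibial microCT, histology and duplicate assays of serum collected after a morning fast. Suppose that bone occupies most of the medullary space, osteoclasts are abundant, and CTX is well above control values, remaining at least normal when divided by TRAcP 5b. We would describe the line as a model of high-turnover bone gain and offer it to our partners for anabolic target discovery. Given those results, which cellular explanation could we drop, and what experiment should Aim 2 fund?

Abundant osteoclasts and high CTX would usually be read as vigorous resorption, leaving excess formation to explain the bone. Yet a medullary space filled with bone at weaning bothers me. Resorption is what excavates that cavity, and its absence despite plentiful osteoclasts is the classic picture of osteoclast-rich osteopetrosis. Could these serum results arise even if the cells work poorly?

Fasting limits feeding effects and duplicates limit pipetting error, so I accept the concentration. However, CTX reflects collagen fragments released throughout the body, balanced against renal clearance. A mutant with far more bone surface and many feeble osteoclasts could release a lot in total while failing to clear the marrow cavity. Collagen breakdown might also become uncoupled from effective removal of mineralized matrix. Dividing by TRAcP 5b doesn't settle this, because it is only a proxy for cell number, and a mutation affecting osteoclast trafficking or secretion could alter that relationship.

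The alternative is formation so exuberant that it overwhelms competent osteoclasts, as strong PTH receptor signaling in osteoblasts can cause. That remains possible, but nothing described measures formation rate. Retained cartilage cores deep in the shaft on the Aim 1 sections would favor failed resorption. On the anatomy I lean that way, and I am confident that the ratio cannot exclude it.

So the only explanation I would drop is a failure to generate osteoclasts. Aim 2 should fund a direct test of their function, differentiating mutant and littermate splenic precursors, since marrow will be scarce, on bone slices and measuring excavated pit volume per osteoclast. Shallow or absent pits would establish an intrinsic resorption defect, while normal pits would redirect attention to the bone environment and osteoblasts. I would hold the high-turnover label and the anabolic offer until that result is in.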